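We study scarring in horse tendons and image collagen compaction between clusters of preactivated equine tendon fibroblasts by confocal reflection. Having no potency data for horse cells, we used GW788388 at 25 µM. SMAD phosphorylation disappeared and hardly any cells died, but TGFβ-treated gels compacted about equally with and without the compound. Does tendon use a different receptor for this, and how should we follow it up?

Your only dose, 25 µM, lies where this compound can lose its effect on remodeling. In human dermal fibroblasts, GW788388 and LY2109761 suppress remodeling at a few micromolar, but it returns above roughly 10 µM. High LY2109761 itself drives remodeling through MEK–ERK while SMAD and viability checks look perfect. That mechanism is unconfirmed for GW788388, and horse cells need their own titration.

Prepare threefold dilutions from 25 down to about 0.3 µM, holding DMSO constant at no more than 0.2%. Treat two sets of gels, including vehicle wells, and give one set TGFβ 90 minutes later. At 72 hours, divide the drop in reflection that each dose causes in TGFβ gels by the gap between TGFβ and vehicle. Plot these inhibition values without forcing a sigmoid through them.

Inhibition that peaks midway argues that the usual receptor matters, while compaction above vehicle without TGFβ exposes stimulation by the compound. Adopt the lowest nontoxic dose that stops SMAD signaling and compaction without increasing the ratio of phospho-ERK to total ERK.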